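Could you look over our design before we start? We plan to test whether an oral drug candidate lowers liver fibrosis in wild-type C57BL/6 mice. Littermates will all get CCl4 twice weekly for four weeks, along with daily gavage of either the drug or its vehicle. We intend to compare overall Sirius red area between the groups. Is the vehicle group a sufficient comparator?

Yes, it is. CCl4 studies call for an additional genotype control when they use dual-recombinase ablation, where mice with Alb-Dre and a diphtheria toxin receptor allele can develop faint zone 1 and 2 scarring without the subset driver. Your animals have no drivers or receptor allele and receive no diphtheria toxin, so the groups differ only in the drug. Randomize within litters, match gavage volumes, and stain the same lobes in one batch. Measure coded slides with a fixed threshold, take one value per mouse, and compare drug with vehicle as you proposed.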